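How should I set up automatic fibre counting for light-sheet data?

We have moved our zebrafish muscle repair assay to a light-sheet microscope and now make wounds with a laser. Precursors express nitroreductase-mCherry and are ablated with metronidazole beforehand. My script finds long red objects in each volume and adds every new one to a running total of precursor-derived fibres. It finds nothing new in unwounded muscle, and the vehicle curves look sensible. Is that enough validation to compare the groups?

The usual approach treats every newly red fibre as a fusion event, but after ablation a fibre can turn red without fusing. Dying precursors release mCherry, which probably enters injured fibres. Your running total would keep these fibres even after they faded, overstating repair. Your controls cannot reveal this, because it takes ablation and injury together.

Have the script classify whole tracks instead.

1. Include metronidazole and vehicle larvae, each with wounded and unwounded myotomes.
2. Acquire the same volumes after treatment but before wounding, a few hours afterwards, and daily for about three days. Hold the imaging settings constant.
3. Match individual fibres across volumes. Mark those red before wounding as pre-existing. Mark those that turn red within hours, only at ablated wounds, and then fade as probable uptake.
4. Count as candidate repair only fibres that gain lasting label from about one to two days. Set the window from vehicle larvae with comparable laser wounds, since bigger injuries heal more slowly. Report the excluded fibres.
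5. Film doubtful cases about every ten minutes. Real fusion shows an identifiable mononucleate cell merging with a fibre as its label spreads through it.
6. Measure survival separately by counting intact mononucleate precursors against vehicle. Exclude and report fast-moving, debris-laden phagocytes, which also collect mCherry. Compare with an independent reporter, because precursors missed by the transgene survive unlabelled.

Step 3 matters most. The size of the bias is not established, but a handful of false fibres can dominate when true ones are scarce. Successful ablation should greatly reduce newly labelled fibres at two days, even if small wounds appear to heal.

Uptake has not been demonstrated directly, so check that your laser wounds show the early, fading pattern. Persistent label, or label in uninjured fibres, is not readily explained this way and needs separate investigation.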